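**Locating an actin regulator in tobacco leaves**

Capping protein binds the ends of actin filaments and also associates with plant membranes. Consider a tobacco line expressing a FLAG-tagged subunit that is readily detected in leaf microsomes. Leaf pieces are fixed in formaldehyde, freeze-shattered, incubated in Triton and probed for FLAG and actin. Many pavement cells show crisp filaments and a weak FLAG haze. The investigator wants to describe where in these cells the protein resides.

The telling detail is that crisp actin and weak FLAG occur in the same cells. Antibodies evidently entered, so the target may have been extracted. ARP2/3, another membrane-associated actin regulator, can be lost from aldehyde-fixed leaves even though it withstands 1% Triton in microsomes.

The approach that retains ARP2/3 is early crosslinking with MBS, and exchanging Triton for saponin should not be presumed equivalent. Prepare 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂, pH 6.9, with 0.05% Triton. Add MBS from a dry DMSO stock to 400 µM and immediately immerse the tissue for 20 minutes at room temperature. Replace this for one hour with the same buffer containing 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Neither bath should contain Tris, glycine or thiols. Wash and shatter the tissue, then permeabilize it in 0.1% Triton.

Evidence is slim even for ARP2/3, so use with capping protein is a pilot. Image treated, MBS-free and untagged samples identically. Tag-specific signal that appears only with MBS points to loss during the original preparation.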